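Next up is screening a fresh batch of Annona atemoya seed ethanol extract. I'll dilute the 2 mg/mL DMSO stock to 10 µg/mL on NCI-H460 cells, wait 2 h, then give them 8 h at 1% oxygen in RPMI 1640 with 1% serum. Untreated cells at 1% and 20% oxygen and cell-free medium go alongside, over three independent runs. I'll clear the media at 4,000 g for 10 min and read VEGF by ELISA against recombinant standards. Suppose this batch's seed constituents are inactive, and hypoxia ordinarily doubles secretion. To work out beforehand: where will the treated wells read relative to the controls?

The ELISA responds to VEGF accumulated in the medium, so I need to ask what else could change that if the seed constituents do nothing. The treated wells still receive DMSO, and going from 2 mg/mL to 10 µg/mL is a 200-fold dilution, leaving 0.5% that the untreated controls lack. Could that mimic inhibition? It would have to cut total secretion by a quarter to erase even half the hypoxic rise. For a robust line like H460 exposed for only ten hours, I'd expect much less, roughly ten percent at most. A matched vehicle well would help attribute a small dip, but it doesn't change my prediction.

Could the medium supply or hide signal? Serum at 1% should contribute very little, and the cell-free medium measures that background. I wouldn't expect this much DMSO to disturb antibody binding appreciably, and soluble VEGF stays in the supernatant at 4,000 g.

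So I expect the treated wells to read about level with the untreated hypoxic wells, at roughly twice the 20% oxygen control after subtracting the cell-free blank, which should itself be near zero.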